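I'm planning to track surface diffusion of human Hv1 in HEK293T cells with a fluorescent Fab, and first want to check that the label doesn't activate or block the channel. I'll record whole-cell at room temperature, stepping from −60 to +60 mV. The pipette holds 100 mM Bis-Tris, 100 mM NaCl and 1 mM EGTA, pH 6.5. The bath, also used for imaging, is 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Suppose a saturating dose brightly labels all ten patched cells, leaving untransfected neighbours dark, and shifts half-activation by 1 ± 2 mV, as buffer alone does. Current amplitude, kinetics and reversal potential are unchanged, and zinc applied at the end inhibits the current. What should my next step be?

The Fab labels all ten patched cells and leaves untransfected neighbours dark, so it binds specifically under the recording conditions. Half-activation moves by 1 ± 2 mV, just as with buffer, and amplitude, kinetics and reversal potential hold steady. On its face, this says to start tracking.

If the label later proved to perturb the channel despite these recordings, the likeliest explanation would be that the current came mostly from channels without Fab attached. That could happen if the recording solution prevented binding, but the patched cells themselves are bright. Low occupancy is also improbable at a saturating dose. Endogenous proton current in HEK293T cells should be small beside that from overexpressed Hv1, and zinc inhibition supports the identity of the current while showing that the recording can reveal block.

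A mismatch between recording and imaging could also mislead, but the bath is identical, so the extracellular epitope sees the same pH and ions. Intact cells will have a different internal pH and an unclamped voltage. However, a Fab that favoured the open or closed state should have shifted activation or altered kinetics, and the steps from −60 to +60 mV should sample both states with this pH gradient.

Proton depletion can distort Hv1 currents, although 100 mM buffer on each side and a stable reversal potential make it an unlikely disguise for a Fab effect. Crosslinking would matter for diffusion, but a Fab is monovalent and nothing here suggests aggregation. None of these possibilities justifies another round of electrophysiology.

The next step is to proceed to the diffusion measurements, in the same bath at room temperature, with labelling sparse enough to resolve individual spots. I would image untransfected cells at those settings, because a few stuck Fab molecules, invisible beside bright cells, could be counted as immobile channels. I am confident that the label does not meaningfully activate or block Hv1 under these conditions.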